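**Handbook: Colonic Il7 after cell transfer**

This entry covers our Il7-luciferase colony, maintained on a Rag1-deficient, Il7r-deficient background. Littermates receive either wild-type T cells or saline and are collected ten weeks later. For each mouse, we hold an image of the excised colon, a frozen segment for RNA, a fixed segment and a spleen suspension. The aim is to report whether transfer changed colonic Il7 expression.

Imaging and qPCR can move in opposite directions when lymphopenic hosts respond to IL-7. In those mice, transferred T cells consume the surplus and reverse epithelial hyperplasia, which dims the colon. Normalization largely cancels that cell loss, while apparent relief of receptor-dependent repression can raise Il7/β-actin.

Our hosts lack the IL-7 receptor, so they have neither IL-7-driven hyperplasia to reverse nor receptor-dependent repression to relieve. Use the standard analysis, treating the assays as checks on each other.

1. Confirm engraftment by flow cytometry of the spleen. An unchanged colon tells you little if the transfer failed.

2. Measure background-subtracted photon flux over each colon, using images with matched luciferin dosing and timing. Substrate delivery affects brightness independently of expression.

3. Extract RNA from the same colonic region in every mouse, because expression can vary along the gut. Run Il7 and β-actin with no-template and no-reverse-transcriptase controls to detect contamination.

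4. Calculate ΔCt as Il7 Ct minus β-actin Ct, then subtract the saline group's mean ΔCt to obtain ΔΔCt. Relative expression is 2^(−ΔΔCt), provided both products approximately double each cycle.

5. Examine the routine stained section. Transfer can cause colitis, and leukocyte RNA would dilute the epithelial transcripts. Laboratories report mixed results on intestinal IL-7 regulation, so also confirm on this slide that crypt height is similar between groups.

6. Report each assay as a fold change against saline, with a confidence interval. Count each mouse as one replicate, because repeated wells capture only technical variation.

Expect little or no change in either assay. If both are flat and the intervals are reasonably narrow, conclude that transfer had no appreciable effect on colonic Il7 expression. No correction for producer number is needed. Keep the conclusion to expression, since neither assay measures available IL-7 protein.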